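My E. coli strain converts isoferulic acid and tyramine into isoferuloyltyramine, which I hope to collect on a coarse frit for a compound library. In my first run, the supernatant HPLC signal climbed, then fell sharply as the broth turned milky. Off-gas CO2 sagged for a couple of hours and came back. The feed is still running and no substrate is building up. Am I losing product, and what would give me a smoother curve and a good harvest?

A supernatant assay sees only dissolved product, so a peak followed by a fall is what you expect when a supersaturated solution starts precipitating. Dissolve a well-mixed whole-broth sample in pH 11 buffer and assay that too. Total minus dissolved gives the amount of solid.

Leave the peak alone. The obvious way to smooth it is to add seed crystals, but with the related feruloyltyramine, pure or crude seed can make the broth clog the filter. It neither raises titer nor prevents the temporary respiration drop. Your CO2 has recovered and substrate is being consumed, so keep feeding. Harvest when a late, lasting drop coincides with substrate accumulation.

Vacuum-filter the fresh broth through 16–40 µm sintered glass, and avoid refrigerating it beyond two days. Wash with 2% HCl, dry, and check filtrate loss and mass purity.

Isoferuloyltyramine can filter well unseeded. The case against seeding is thin and comes from its relative, so if filtration fails, test seed beside an unseeded control and compare filtration time and recovery.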